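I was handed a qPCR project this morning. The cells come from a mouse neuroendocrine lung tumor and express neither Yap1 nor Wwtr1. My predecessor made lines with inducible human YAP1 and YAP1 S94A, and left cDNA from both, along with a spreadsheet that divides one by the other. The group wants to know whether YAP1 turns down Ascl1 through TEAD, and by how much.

The spreadsheet's only denominator is S94A, a protein that keeps YAP1's other interaction domains. In virus-positive Merkel cell carcinoma, which also silences both paralogs, that mutant can raise T antigen while wild-type lowers it. I cannot assume the same for mouse Ascl1, but these samples cannot rule it out. Any rise in the denominator would pass for extra repression.

I need a GFP line in the same vector, and fresh cultures of all three with and without inducer, harvested before viability drops. I will work out L = log2(induced/uninduced) for each. Then I will test W = L(YAP1) − L(GFP) and M = L(S94A) − L(GFP), both two-sided. At best, the old sheet gives me W − M.

I will also check that only wild-type induces Ccn1, though flat Ccn1 will not prove the mutant inactive. If W is negative and M is zero or positive, I can argue for TEAD dependence and quote W as the repression. If they shift together, I should suspect a TEAD-independent route or overexpression stress.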